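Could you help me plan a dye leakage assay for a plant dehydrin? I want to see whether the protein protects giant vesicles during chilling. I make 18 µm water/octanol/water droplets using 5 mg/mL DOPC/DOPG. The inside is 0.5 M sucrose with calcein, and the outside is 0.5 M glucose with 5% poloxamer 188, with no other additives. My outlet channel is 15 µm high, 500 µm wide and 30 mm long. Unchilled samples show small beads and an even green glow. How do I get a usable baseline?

Images like yours can arise when droplets burst as the octanol separates, spilling calcein and leaving beads of oil. Without glycerol, 5% poloxamer can cause this, so washing away the glow may leave you nothing to measure. Other labs get intact vesicles at 5%, for reasons still unknown, so confirm the diagnosis first.

1. Add a fluorescent lipid to a small batch and count membranes enclosing dye. If there are plenty, keep your recipe.

2. If few survive, make the key change: lower the outer poloxamer to 0.1% w/v (1 mg/mL), with 0.02% inside. Keep your sugars.

3. Raise the lipid to 25 mg/mL at 2:1 DOPG:DOPC, because your present amount may leave oil attached. With only one-third DOPG, plan on roughly 35 mg/mL.

4. Keep your chip, which gives the desired diameter-to-height ratio of 1.2. Set total flow to about 27 µL/h. Dividing by the cross-section gives 1 mm/s and thus 30 seconds in the channel. Separation should take about 10 seconds or less, and faster flow hinders it.

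5. If caps persist, increase lipid or DOPG, then spin at 2,000 × g for one minute. Expect a somewhat wider size spread, and avoid harder spins, which fragment vesicles.

6. If the protein requires making vesicles in buffer, check again, because around 100 mM salt can stall separation. Should that happen, try a POPC-based mixture with about 20% cholesterol and 30% anionic lipid, swap about 60% of the POPC for DPPC, and centrifuge. Swapping all of it gives misshapen, fragile vesicles.

7. Verify single bilayers by calcein release through α-hemolysin pores, alongside an untreated sample.

These settings come from one setup with droplets near your size and few lipid mixtures, so repeat the count before you chill anything.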